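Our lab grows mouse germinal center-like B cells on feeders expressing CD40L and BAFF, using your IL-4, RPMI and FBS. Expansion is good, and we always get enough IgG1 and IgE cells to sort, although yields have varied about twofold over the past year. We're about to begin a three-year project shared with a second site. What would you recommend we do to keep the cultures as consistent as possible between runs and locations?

I'd put most of the effort into a shared feeder bank and a single FBS lot, since those are the likeliest sources of drift. Twofold variation over a year is ordinary for these cultures, so keep your working method and standardize it.

- Make one mycoplasma-tested master feeder bank, with working banks for both sites. Check CD40L by flow and BAFF by ELISA, and return to a fresh vial after a fixed window, such as ten passages. Fix the plating density and inactivation method, confirming growth arrest at each site because irradiators differ.
- Test three or four FBS lots against your current one, scoring expansion and IgG1 and IgE yields. Reserve enough of the closest match for three years, plus about 25%.
- Share IL-4 lots as shelf life allows, and store single-use aliquots with carrier protein at -80°C. Titrate each new lot against the old, since equal mass doesn't guarantee equal activity and IgE is especially sensitive. Do the same for IL-21 if you use it.
- Write one protocol covering RPMI formulation, fresh 2-mercaptoethanol, B cell isolation, seeding density, feeding and harvest times. Match mouse substrain, age and sex.
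- Freeze a large pool of splenic B cells as a shared reference. Including a vial in each run helps separate mouse variation from culture variation.
- Use the same counting method, antibody clones and gates, excluding feeders and handling CD23-bound IgE identically.

Before starting, have one person train at the other site, then run the reference cells three times at each location. Record fold expansion, viability and isotype percentages, and use these to set provisional acceptance ranges. If the sites disagree, exchange flow files first, then feeders and medium one at a time. Run experimental and control groups together at both sites so location never becomes confounded with treatment.

Serum-free medium or soluble CD40L is worth piloting only if serum supply or feeders become a real obstacle, since either can change expansion and phenotype.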